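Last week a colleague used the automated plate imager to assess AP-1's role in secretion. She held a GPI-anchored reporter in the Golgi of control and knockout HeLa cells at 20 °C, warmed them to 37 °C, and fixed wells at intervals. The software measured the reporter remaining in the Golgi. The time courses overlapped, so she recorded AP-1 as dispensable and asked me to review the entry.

Her entry claims too much. Fixed wells, like movies, register cargo loss by any route, and AP-1 knockouts can export through microtubule-dependent, apparently unsorted tubules. She should repeat the plate with and without 10 µM nocodazole, maintained from four hours before warming and added before cooling. After masking all stacks and confirming control export, she should compare knockout-to-control ratios of exit time constants. A larger ratio in nocodazole suggests a bypass. She should also image live cells without nocodazole, since fixation can fragment tubules, and check whether the reporter shares carriers with VSVG.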